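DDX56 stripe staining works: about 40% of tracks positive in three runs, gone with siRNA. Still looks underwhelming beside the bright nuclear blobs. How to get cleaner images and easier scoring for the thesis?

Three runs and loss with siRNA already make a good result. The blobs are almost certainly nucleoli, where DDX56 normally lives, and they can hide real stripes.

Try releasing DDX56 into the nucleoplasm with 40 nM actinomycin D for 1 hour before irradiation. That dose mainly inhibits RNA polymerase I, while high doses also block polymerase II and may impair recruitment. It may not suit DDX56, so first check release and background γH2AX in unirradiated cells. Treat siRNA controls alike, and report your drug-free result too, since release can alter stripe intensity and timing.

You can also try pre-extraction with cold CSK buffer containing 0.2 to 0.5% Triton for 1 to 3 minutes before PFA, which removes soluble background. Nucleoli often survive this, so also test adding RNase A at about 0.3 mg/ml for 3 minutes at room temperature. Keep a normally fixed sample alongside, because the stripe may depend on RNA too. If either treatment weakens it, leave that step out.

For scoring, which you can do on existing images, outline tracks using only the damage marker and exclude nucleoli using the DAPI-poor holes, or an NPM1 co-stain in future. Divide mean stripe intensity by the remaining nucleoplasm after background subtraction. Batch this in Fiji or CellProfiler, and plot every cell with the three run means. For percent positive, set the cutoff from mock tracks in unirradiated nuclei, such as their 95th percentile.

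For the figure, use a single confocal plane where the track misses the nucleoli, in greyscale with a line profile across the stripe. Acquire without saturation, then let nucleoli saturate in the display, stating this and any pretreatment in the legend and scaling the siRNA control identically.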